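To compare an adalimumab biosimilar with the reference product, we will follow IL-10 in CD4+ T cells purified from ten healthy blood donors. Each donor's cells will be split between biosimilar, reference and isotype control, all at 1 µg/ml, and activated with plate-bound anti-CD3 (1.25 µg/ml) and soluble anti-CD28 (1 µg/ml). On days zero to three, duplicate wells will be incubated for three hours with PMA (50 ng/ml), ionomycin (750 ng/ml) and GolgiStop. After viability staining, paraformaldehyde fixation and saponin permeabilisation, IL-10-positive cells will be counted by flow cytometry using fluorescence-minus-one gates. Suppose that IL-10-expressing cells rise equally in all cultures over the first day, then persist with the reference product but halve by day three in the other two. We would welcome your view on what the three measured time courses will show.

I first wonder whether PMA and ionomycin could create the pattern, since they bypass the receptor and reveal capacity to make IL-10 as well as ongoing production. To erase a twofold difference, though, they would have to recruit many otherwise negative cells selectively in the declining cultures. Three hours is short for establishing new IL-10 competence, and every arm receives the same pulse. It may raise the percentages, but it should preserve the differences built up in culture.

I also consider monensin, which traps some cytokines less completely than brefeldin A. That could lower sensitivity, but similarly across arms, and it is routinely adequate for IL-10. PMA-induced CD4 loss matters little because the cells are already purified.

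I therefore expect all three curves to start low and rise together by day one. The reference curve should then stay elevated, while the biosimilar and isotype curves fall together to about half that level by day three. Under your supposition, this would be a real failure of the biosimilar to match the reference in this assay. Because that is surprising for a biosimilar, I would next check that lot's concentration and TNF-neutralising potency.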